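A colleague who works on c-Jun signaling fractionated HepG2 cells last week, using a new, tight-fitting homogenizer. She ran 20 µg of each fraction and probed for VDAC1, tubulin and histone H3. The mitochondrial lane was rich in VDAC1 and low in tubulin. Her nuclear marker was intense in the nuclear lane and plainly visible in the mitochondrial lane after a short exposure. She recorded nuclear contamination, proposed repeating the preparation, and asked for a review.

The usual reading is that a nuclear marker in the mitochondrial lane means carryover, and its weakness is that some supposed nuclear markers also live in mitochondria. That applies to c-Jun and Jun-D in HepG2, where either can make a clean fraction look dirty. Her band, however, is histone H3, a structural component of nuclear chromatin. The concern does not apply, and her conclusion stands.

She should go ahead with the repeat. The tight homogenizer may have broken nuclei, so fewer or gentler strokes are sensible. She should clear the homogenate at roughly 720 × g for 7 minutes, transfer only the upper 70% of the supernatant, and collect mitochondria at 10,000 × g for 12 minutes.

The same antibodies and equal loading will serve for the new blot. The fraction is acceptable once H3 has fallen to a trace or less on a long exposure while remaining strong in the nuclear lane, with VDAC1 still enriched and tubulin still faint.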